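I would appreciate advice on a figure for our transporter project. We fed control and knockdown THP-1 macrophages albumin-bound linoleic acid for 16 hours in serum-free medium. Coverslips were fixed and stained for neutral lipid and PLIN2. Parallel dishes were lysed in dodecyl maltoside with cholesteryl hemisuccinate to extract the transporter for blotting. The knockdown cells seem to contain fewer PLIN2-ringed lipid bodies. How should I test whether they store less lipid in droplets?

You can treat the ringed bodies as droplets and measure them in the ordinary way.

The situation that would worry me is living macrophages ingesting hemisuccinate-enriched LDL. Their lipid can remain in endolysosomes while still appearing wrapped in PLIN2, so a droplet call requires showing that the same object lacks a LAMP-2 ring. Not every lab sees this, and you should test it directly if you move to that loading method.

In your experiment, the hemisuccinate was only in the lysis buffer for other dishes. The imaged cells never encountered it, and their free fatty acid reaches droplets without lysosomal processing.

Acquire stacks with identical settings and code the filenames so that you are blind to group. Segment the lipid channel, select PLIN2-ringed objects, and calculate both their number and total volume in each cell. Use volume as the main outcome, since fewer droplets could simply be larger ones. Compare control and knockdown means across independent experiments, and show the blot alongside to confirm the knockdown.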